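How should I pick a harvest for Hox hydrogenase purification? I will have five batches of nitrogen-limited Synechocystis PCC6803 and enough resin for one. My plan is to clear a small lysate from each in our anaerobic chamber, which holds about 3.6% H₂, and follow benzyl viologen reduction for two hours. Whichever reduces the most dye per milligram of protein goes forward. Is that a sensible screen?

**Best answer:** Untreated extract stops accumulating reduced dye after about half an hour, even inside the chamber, so your ranking could partly reflect when each sample stalls. Desalt every lysate into anoxic buffer, then add 2.5 mM reduced glutathione. Together, these steps roughly double the peak rate and keep the reaction running past two hours. Guard against air throughout, since a few seconds costs about 90% of the initial rate, and glutathione restores activity only slowly and partly. Compare the treated samples at equal protein, and purify the batch with the highest maximal rate.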